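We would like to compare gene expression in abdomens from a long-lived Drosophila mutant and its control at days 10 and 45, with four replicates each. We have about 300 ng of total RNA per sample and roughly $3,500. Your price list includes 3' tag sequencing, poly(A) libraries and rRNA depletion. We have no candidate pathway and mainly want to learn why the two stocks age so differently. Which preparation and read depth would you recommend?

I'd recommend stranded, rRNA-depleted libraries at 30 to 40 million read pairs per sample, using paired 100 or 150 base reads. Your 300 ng is sufficient. With no candidate pathway, it is worth seeing non-polyadenylated RNA as well as mRNA, including some noncoding, transposon and viral transcripts. Poly(A) selection can largely miss agents such as Drosophila A virus.

Before ordering, test a little day 45 RNA from both stocks by RT-qPCR for Nora virus, and ideally Drosophila A, C and sigma viruses. An unnoticed infection in the control can make even an isogenic mutant look long-lived, so be wary of a control median below about 60 days at 25°C. If either is positive, bleach embryos from both (this won't clear sigma), rear on fresh food, retest and confirm the lifespan gap before sequencing.

Sixteen samples allow about $220 each, so get a complete quote and choose in this order:

1. Use depletion if it fits, with probes validated for Drosophila, since mammalian probes leave much fly rRNA behind. Drop to 25 million pairs before sacrificing replicates.
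2. Choose poly(A) libraries at 20 to 25 million pairs if depletion costs too much. They work well for coding genes.
3. Use 3' tags at about 5 million reads only if gene counts are enough and you would rather add ages or replicates.

Treat the RNA with DNase and balance the four groups across preparation batches. Fly 28S rRNA normally splits in two, so judge quality from the trace rather than the RIN.

In the analysis, test the genotype by age interaction, and classify reads that don't map to the fly before discarding them. If these are females, ovary differences can dominate abdominal expression, so check egg production before interpreting the hits.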